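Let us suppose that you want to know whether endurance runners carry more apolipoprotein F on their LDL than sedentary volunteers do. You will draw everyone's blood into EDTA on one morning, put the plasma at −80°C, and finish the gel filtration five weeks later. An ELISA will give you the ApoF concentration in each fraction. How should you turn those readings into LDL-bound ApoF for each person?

Whenever you hear ApoF and freezer together, ask how long. Bench experience with human plasma at −80°C is that ApoF slowly disappears from the LDL peak, while a new peak turns up at about 96 kDa. Around a fifth has gone by six months, and most has gone after long storage. With an old archive, you would add those two peaks and present the total as an estimate.

Now look at our schedule. These tubes will be frozen for five weeks, and the profile holds for at least two months. The ordinary calculation is therefore the right one, and you have no need for an extra comparison against fresh plasma.

So find LDL from the cholesterol trace, and set the edges of its ApoF peak at the valleys. Multiply each fraction's ApoF concentration by its volume, add those amounts across the peak, and divide by the volume of plasma you loaded. That is your LDL-bound ApoF concentration. Compare the runners with the sedentary volunteers on the LDL peak alone.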